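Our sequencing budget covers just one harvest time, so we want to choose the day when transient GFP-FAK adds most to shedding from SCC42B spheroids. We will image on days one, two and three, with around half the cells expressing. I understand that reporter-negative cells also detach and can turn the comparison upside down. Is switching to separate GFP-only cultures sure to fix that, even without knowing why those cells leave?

Use the separate GFP-only cultures, because they give the right baseline for this line and construct whatever makes the negative cells leave. The reversal comes from treating the cells that detach most as though they were unaffected. Cultures that never receive the FAK construct remove that error.

Match the spheroids for starting size and transfection efficiency, and image both conditions on each day. Divide the number detached by the number counted for the total population, then for positive and negative cells individually. Subtract the same day's corresponding control value within each independent transfection. Keep these as differences, since control shedding may be absent.

The total tells you when the construct has its largest effect, and the subgroups tell you which cells to collect. Sequencing only green cells would miss most of those that leave. These comparisons will not, by themselves, show that expressing cells act on their neighbors.

Harvest on the day with the largest average overall difference, and sequence both positive and negative fractions alongside their GFP-only counterparts.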